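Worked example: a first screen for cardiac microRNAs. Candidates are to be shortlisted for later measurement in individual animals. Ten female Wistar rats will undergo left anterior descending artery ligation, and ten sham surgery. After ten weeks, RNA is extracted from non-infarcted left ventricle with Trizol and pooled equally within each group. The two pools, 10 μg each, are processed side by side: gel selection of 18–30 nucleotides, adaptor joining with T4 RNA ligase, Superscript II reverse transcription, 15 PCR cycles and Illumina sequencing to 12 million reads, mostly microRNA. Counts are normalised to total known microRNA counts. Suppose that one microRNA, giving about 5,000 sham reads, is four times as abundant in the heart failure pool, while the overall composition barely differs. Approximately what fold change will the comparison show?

T4 RNA ligase captures some microRNAs far more efficiently than others, and PCR adds its own preferences. However, the same sequence is being compared between libraries prepared side by side, so these biases largely cancel. Counting noise at 5,000 reads is roughly 1.4%, trivial beside a fourfold difference, and the stable overall composition keeps normalisation sound. Pooling hides variation between rats, but the planned individual measurements will address that. The comparison will show an approximately fourfold increase in heart failure (log2 fold change near 2), or about 20,000 reads against 5,000 at equal depth, putting this microRNA on the shortlist.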